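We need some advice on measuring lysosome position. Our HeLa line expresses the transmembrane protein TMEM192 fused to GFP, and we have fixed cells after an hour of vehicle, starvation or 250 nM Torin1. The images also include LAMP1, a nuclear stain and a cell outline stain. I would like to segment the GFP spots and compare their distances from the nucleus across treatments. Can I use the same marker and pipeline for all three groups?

Yes, the standard pipeline suits this experiment. Starvation and Torin1 need special care when the spots represent a protein recruited from the cytosol through the Rags. Starvation releases mTORC1 from lysosomes, while Torin1 traps it there and may exclude other partners. SPG15 puncta, for example, largely disappear with the drug even though the lysosomes remain.

TMEM192 spans the membrane. It needs no Rag-dependent recruitment, so trapped mTORC1 cannot displace it into the cytosol, and you can read its spots as lysosomes in every group.

Segment nuclei and cell outlines, then detect GFP spots with the same settings throughout. Confirm their overlap with LAMP1, as you would for any tagged marker. For each spot, divide its distance from the nuclear edge by the distance from that edge to the cell boundary along the same line. Weight spots by area if clusters merge.

Average these values within each cell and then within each replicate. Finally, compare each treatment with its matched vehicle, using independent replicates as your statistical units.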